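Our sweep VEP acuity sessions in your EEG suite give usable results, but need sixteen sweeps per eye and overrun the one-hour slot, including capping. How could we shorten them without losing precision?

I'd cut the capping time first, then work on needing fewer sweeps. Assuming about ten seconds each, 32 sweeps is under six minutes of data, so most of your hour is probably going on setup and gaps. Time the stages of one session to confirm that, then work down this list.

1. Prepare fewer electrodes. Oz, O1, O2, POz, Iz, PO7 and PO8, plus reference and ground, are plenty for acuity and should take about ten minutes. Reanalyse old sessions with that subset first, especially if you currently use an average reference.

2. Move everything else out of the slot. Do consent, chart acuity and head measurement beforehand, and have the cap assembled and the stimulus loaded.

3. Tighten the gaps. Run sweeps automatically in blocks of four, with about three seconds for blinking between sweeps and twenty between blocks. Testing eight left, sixteen right and eight left balances fatigue with only two patch changes.

4. Get more from each sweep. Average waveforms or complex Fourier coefficients before taking amplitude, so that noise cancels, and try a weighted combination of occipital channels, such as reliable components analysis. If the response peaks compactly at Oz, a simpler option is Oz minus the mean of Oz, O1, O2, POz and Iz, with bad channels repaired first. This can cancel more shared noise than signal, but may not make acuity more repeatable, so compare it with your current reference. Supporting the back and relaxing the jaw also reduces muscle noise.

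5. Spend the steps near threshold. Drop the coarsest gratings, keeping several points on the falling slope and two beyond the limit. If acuity varies widely, use two broad sweeps to choose each person's range.

6. Stop when the estimate is good enough. Collect at least eight sweeps, then add blocks until the bootstrap interval matches your usual precision, up to sixteen.

You can try the analysis changes on existing recordings by comparing thresholds from the first eight sweeps with those from the last eight. Simply halving the count will raise random error by roughly 40%, so the improvements need to recover that. If they don't, keep all sixteen, as the first three changes alone may well get you inside the hour.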